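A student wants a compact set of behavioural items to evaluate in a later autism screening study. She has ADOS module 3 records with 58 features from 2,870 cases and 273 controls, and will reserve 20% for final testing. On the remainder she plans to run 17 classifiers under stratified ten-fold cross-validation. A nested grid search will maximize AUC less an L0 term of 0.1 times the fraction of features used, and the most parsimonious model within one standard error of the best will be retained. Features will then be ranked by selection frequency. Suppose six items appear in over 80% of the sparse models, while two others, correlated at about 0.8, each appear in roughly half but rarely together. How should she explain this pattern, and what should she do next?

Let's start with what selection frequency responds to, which is whether an item improves prediction given the items already included. Two items correlated at 0.8 carry much the same information, so once either enters, the other adds little. Small differences between folds decide the winner. If both were useless, we would expect sporadic appearances, rather than one or the other in nearly every model.

Could the penalty have manufactured the list? It charges 0.1/58, or about 0.0017 AUC, per item, regardless of which item that is. Together with the one-standard-error rule, it can trim marginal items and discourage keeping both partners, but it gives no particular item an advantage. We would expect it to affect the list's length much more than its leaders. The folds do share most of their data, so the frequencies describe stability within this archive.

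She should report six consistently selected items plus one signal that either of two items probably supplies. Within the development data, she should count how often either appears, and compare the six alone, with each partner and with both. If the partners prove interchangeable, she can keep the one that is easier to score reliably, fix the seven-item model and test it once on the reserved 20% before the screening study.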